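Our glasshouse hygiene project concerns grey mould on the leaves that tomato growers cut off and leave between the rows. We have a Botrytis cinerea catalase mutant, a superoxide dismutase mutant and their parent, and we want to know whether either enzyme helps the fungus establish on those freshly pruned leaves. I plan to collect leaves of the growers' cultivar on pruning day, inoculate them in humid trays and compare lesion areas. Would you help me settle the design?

Go ahead with the tray assay and an ordinary comparison among strains. Detached tomato can mislead when it stands in for infection of intact plants or other species, because antioxidant mutants may show much clearer defects there. Here, freshly cut tomato leaves are the very material you want to understand. A small effect on them would be a valid answer, and bean or Arabidopsis would not improve it.

1. Establish that both mutants germinate and grow normally without stress, and that separate transformants of each behave alike.

2. On three pruning days, collect leaves from five plants. Match their age to what growers remove, record the source plant and keep the delay before inoculation constant.

3. Adjust each strain to 100,000 conidia/mL in Gamborg's B5 containing 25 mM glucose. Use the spores before they germinate, since pregermination makes them more resistant to reactive oxygen species.

4. Put at least three 20 µL drops of every strain on the material from each plant. Randomise their positions and have all strains in every tray, held near glasshouse temperature.

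5. Photograph the leaves at a fixed time between 48 and 60 hours. Take the drop's footprint away from the infected area, and express the remainder as a fraction of the parent's mean for that batch. Also tally the share of drops that produce lesions, since your interest is establishment.

6. Fit lesion size to strain, with pruning day and source plant as blocking terms. Treat lesion formation as a binomial outcome with the same structure. Report each mutant against the parent with a confidence interval.

A clear reduction supports a contribution from that enzyme. A narrow interval around the parental value means it contributes little under these conditions, while a wide one calls for more replication. Word the conclusion for freshly pruned leaves of this cultivar.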